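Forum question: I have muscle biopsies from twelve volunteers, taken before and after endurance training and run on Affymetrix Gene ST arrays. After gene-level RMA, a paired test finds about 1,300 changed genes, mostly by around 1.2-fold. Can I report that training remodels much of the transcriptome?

Best answer: RMA values come from normalizing probes and then summarizing them, which can leave intensity-dependent skew, especially with lopsided regulation. Pairing won't remove it, and it could explain most of your hits.

Plot the mean log2 difference (M) against average expression (A). If the trend leaves zero, repeatedly rank genes within arrays and drop those whose ranks vary most across all arrays, until 5,000 remain. Using only these, fit each array's lowess M-versus-A curve against a trimmed-mean reference. Subtract that curve from all the array's values, then repeat your paired test.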